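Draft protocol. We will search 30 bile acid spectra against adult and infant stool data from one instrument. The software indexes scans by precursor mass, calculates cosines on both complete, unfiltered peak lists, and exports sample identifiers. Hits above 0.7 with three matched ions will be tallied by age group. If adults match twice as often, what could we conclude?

Comments. Counting straight from an indexed search can mislead. When speed comes from simplifying spectra, conflicting peaks probably vanish, and hits multiply unless each is rescored. That requires something to be removed before scoring. Here the index merely chooses which scans to compare, and every peak enters the cosine, so rescoring would repeat the same calculation. The supposed result would mean that putative matches to these bile acids are detected more often in the adult samples.

1. Run the search with the stated cutoffs.
2. Join the age labels directly to the hits.
3. Report the proportion of samples matching in each group.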